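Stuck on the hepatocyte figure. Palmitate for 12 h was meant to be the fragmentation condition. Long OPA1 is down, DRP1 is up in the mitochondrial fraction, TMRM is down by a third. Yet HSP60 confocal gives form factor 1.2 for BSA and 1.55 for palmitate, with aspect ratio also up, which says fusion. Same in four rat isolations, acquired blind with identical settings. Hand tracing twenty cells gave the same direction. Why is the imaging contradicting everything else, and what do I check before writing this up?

Your imaging probably isn't showing fusion. At 1.2, your control mitochondria are already nearly round, so fragmentation can hardly lower form factor, while budding or constriction during fission can raise both it and aspect ratio. So would plump spheres becoming smaller, thinner rods. Alternatively, fragments crowded between lipid droplets may blur together, or depolarised mitochondria may bend into cups and rings. Hand tracing would reproduce all four.

First compare object area, width and number per cell in your existing images. More, smaller objects with preserved total area support fission, while larger, beaded ones suggest crowding. Then inspect deconvolved z-stacks with a BODIPY counterstain for buds, dumbbells, rings and packing around droplets.

Before writing "consistent with fragmentation", confirm smaller profiles by EM at 12 h (maximum Feret diameter, 100 to 150 mitochondria per condition across isolations), or reduced connectivity with photoactivatable matrix GFP. Otherwise, call it remodelling with OPA1 loss and DRP1 recruitment, specifying the long isoforms, and report the higher form factor as reduced circularity.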